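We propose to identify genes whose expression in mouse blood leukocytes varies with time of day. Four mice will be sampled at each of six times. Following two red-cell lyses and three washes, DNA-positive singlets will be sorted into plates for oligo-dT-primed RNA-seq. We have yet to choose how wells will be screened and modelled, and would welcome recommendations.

Reviewer's comment. The design takes each sorter event to be a solitary cell. Objects that travel together are measured together, which exaggerates what each contains. Yeast that stay joined after budding, for instance, register in a cytometer as one cell with a whole cluster's fluorescence.

The likely companions here are surviving red cells and reticulocytes, which a DNA stain overlooks. Their globin messages would compete for reads, so carryover that varied between collections could pass for a daily rhythm in the leukocytes.

The authors should plan for globin as a common feature. It can occur in about 40% of wells passing quality control after such a preparation, probably from co-sorting, although that estimate is not well replicated. I recommend scoring every well by averaging log(normalised counts per million + 1) over Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, then assigning tiers at the distribution's valleys. Recognisable leukocytes with adequate non-globin depth should stay in, with tier as a covariate. Please tabulate tiers by mouse, plate and collection time, and require each rhythm to persist in globin-free wells.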